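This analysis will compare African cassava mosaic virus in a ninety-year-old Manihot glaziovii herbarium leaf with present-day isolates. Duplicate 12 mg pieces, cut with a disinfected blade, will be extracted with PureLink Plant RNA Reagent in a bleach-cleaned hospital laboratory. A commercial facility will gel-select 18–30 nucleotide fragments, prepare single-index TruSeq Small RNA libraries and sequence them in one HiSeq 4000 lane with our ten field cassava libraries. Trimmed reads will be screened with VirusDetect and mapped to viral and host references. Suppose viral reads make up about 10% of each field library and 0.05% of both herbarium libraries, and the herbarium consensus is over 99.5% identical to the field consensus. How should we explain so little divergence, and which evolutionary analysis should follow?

The near identity is most likely explained by field reads being misassigned to the herbarium libraries, and no evolutionary analysis should follow from these data.

The HiSeq 4000 uses patterned flow cells on which leftover indexing primers can give a molecule another library's index. This affects roughly 0.1–2% of reads, and with single indexes a swapped read looks legitimate. Our field libraries are 10% viral, so if just 0.5% of the reads assigned to a herbarium library came from them, that would supply the entire 0.05%. The clean blade and laboratory cannot prevent this, and the duplicates would agree because they share the lane.

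The sequence points the same way. At roughly 10⁻⁴ to 10⁻³ substitutions per site per year, ninety years should produce about one to several percent divergence. A match above 99.5% to the very samples sequenced alongside it therefore cannot be taken as evolutionary stasis, or even as evidence that the leaf was infected.

We will prepare fresh herbarium libraries and extraction blanks away from modern cassava, use unique dual indexes, and sequence them in a run without field samples. Resequencing the existing libraries would leave any carryover from gel selection or library preparation in place. Only if viral reads persist, are absent from the blanks and show damage comparable to that of the leaf's own RNA will we build a consensus, test for temporal signal and attempt a dated phylogeny.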